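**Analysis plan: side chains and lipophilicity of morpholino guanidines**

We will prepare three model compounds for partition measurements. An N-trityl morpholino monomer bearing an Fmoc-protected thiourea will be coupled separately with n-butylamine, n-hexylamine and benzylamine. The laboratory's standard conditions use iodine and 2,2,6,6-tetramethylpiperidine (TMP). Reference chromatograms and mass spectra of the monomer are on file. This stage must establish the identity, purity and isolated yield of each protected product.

**Choice of conditions.** The base needs reconsidering when the incoming amine is secondary, as with a free morpholino NH. In that circumstance TMP takes a substantial share of the carbodiimide, and N-ethylmorpholine in large excess is the appropriate replacement. Here the morpholino nitrogen is tritylated, and all three incoming amines are primary. We will therefore retain the standard iodine/TMP conditions, with no base screen.

**Identity.** Each reaction will be followed by LC-MS until the thiourea is gone. A product will be assigned when its neutral mass equals the combined starting masses less 33.99 Da, and NMR will confirm the assignment after purification. Routine impurity checks will cover the urea, 15.98 Da below the thiourea, and Fmoc loss, 222.07 Da below the product.

**Yield and purity.** We will report yield as moles of isolated product divided by moles of thiourea charged. Purity will be reported as HPLC area percentage at one fixed wavelength.

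**Decision.** Compounds with confirmed identity and at least 95% purity will advance to deprotection and partition measurements.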